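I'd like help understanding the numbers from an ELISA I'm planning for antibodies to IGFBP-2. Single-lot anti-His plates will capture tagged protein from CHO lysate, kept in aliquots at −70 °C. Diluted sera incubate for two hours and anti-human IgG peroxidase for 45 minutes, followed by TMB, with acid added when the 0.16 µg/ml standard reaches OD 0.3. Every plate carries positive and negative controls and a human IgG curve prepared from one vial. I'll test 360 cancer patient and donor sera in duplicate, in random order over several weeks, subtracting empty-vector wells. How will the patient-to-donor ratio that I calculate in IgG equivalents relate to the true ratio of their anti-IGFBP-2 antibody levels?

Your standard is purified IgG, whereas your samples report antibody bound to captured antigen. The two differ in how efficiently they are retained and detected, so IgG equivalents are not absolute concentrations. A common conversion factor cancels in a ratio, though, provided the groups have broadly similar antibody affinities and you work within the range where readings scale with dilution. Convert the antigen and empty-vector wells through the curve before subtracting if that curve is appreciably nonlinear.

Drift over several weeks is a reasonable concern, especially since the IgG curve cannot correct for changes in antigen capture. However, one plate lot and frozen lysate aliquots limit that variation, the positive control reveals it, and stopping at a fixed standard OD with a curve on each plate handles colour development. To bias the ratio, the remaining drift would have to fall preferentially on one group. Random order across 360 sera makes that unlikely, so it should mainly add scatter.

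One difference that would not automatically cancel is circulating IGFBP-2, which is often higher in cancer patients and could compete for their antibodies. At roughly 10–30 nM in serum, it would fall to about 0.1–0.3 nM at a typical 1:100 dilution. Substantial masking would then require antibodies with subnanomolar affinity or very slow dissociation, competing against a surface that favours bivalent binding. That could affect individual sera, but is unlikely to dominate a polyclonal autoantibody comparison. Checking that a few patient and donor sera dilute in parallel would help confirm this.

Your calculated ratio should therefore approximate the true ratio of anti-IGFBP-2 binding IgG, so a real twofold difference should read as about twofold even if the absolute µg/ml values are off. This requires the donor average to be measurably above the empty-vector background. If it is indistinguishable from zero, report the difference between groups instead.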